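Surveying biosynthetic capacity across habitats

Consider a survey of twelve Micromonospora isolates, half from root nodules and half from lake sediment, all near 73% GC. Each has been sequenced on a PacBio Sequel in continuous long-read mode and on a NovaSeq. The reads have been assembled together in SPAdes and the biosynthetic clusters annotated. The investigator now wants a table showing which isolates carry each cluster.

Such assemblies arise in two stages. The software builds a graph from short reads, then uses long reads to choose paths through it. Extremely GC-rich regions can be underrepresented even in deep, PCR-free libraries, and the resulting gaps can persist whichever instrument supplies the long reads. Entire clusters may disappear, and above 70% GC the loss can exceed a tenth of a genome.

Evidence on how often this happens is limited, and laboratories differ. Nearly complete hybrids are attainable from roughly 30% to 68% GC. Each isolate should therefore be tested as follows.

1. Assemble the PacBio reads by themselves, for example with Canu. This is the essential step, because it bypasses the short-read graph. Repeat with subsamples to check that size and contiguity have reached a plateau.
2. Correct the contigs with short reads using Pilon, since residual indels distort gene prediction. Treat frameshifts as doubtful in regions without uniquely mapped short reads.
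3. Compute the size excess as (long-read length − hybrid length) / hybrid length, excluding duplicated ends and contaminants. Align the assemblies. Additional regions with ordinary PacBio depth but scant Illumina depth point to library bias.
4. Annotate both versions, as each can miss calls. Match clusters by DNA alignment, which tolerates frameshifts, and mark those that are split or reach a contig end before tallying them.
5. For each empty cell in the table, map that isolate's raw long reads to a genome carrying the cluster. Continuous coverage indicates presence. A lack of cluster-specific coverage supports absence, especially if reads connect the two flanks.
6. Enter "absent" only if the long-read assembly and raw reads concur. For unresolved cases, enter "not detected in this assembly" and state the method. Remember that a closed genome may show more clusters merely because it is more complete.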